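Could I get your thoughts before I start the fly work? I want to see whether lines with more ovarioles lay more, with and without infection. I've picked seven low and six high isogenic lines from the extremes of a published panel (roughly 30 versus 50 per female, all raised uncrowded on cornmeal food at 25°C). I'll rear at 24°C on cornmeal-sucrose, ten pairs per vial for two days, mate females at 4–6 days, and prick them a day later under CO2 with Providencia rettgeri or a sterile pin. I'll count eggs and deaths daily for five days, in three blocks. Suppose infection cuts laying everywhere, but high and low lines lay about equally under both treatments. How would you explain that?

The first thing I notice is that your ovariole numbers come from someone else's flies. The count is fixed around pupariation and responds to larval food, crowding and temperature, so could your high and low lines have converged? That would require erasing a gap of about twenty ovarioles in a strongly heritable trait. You are rearing one degree cooler, on similar food, at a modest density shared by both groups. That might shift counts by a few or swap neighbouring lines, but it won't plausibly merge the extremes, and neither would a different person counting. I'd take the groups as really different.

So I would read your result as showing that ovariole number isn't what limits laying under these conditions. Output is the number of ovarioles multiplied by the rate at which each delivers eggs. If females with 30 match females with 50, each of their ovarioles is delivering roughly 1.7 times as many. That is reasonable when the pace is set by things the whole female supplies, such as dietary protein, yolk from the fat body and hormonal stimulation after mating. Extra ovarioles raise the ceiling, but on cornmeal-sucrose your flies may be well below it.

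Infection fits the same picture. Immune activation, reduced feeding and illness act on the whole animal, cutting yolk supply and egg maturation however many ovarioles share the work. A similar drop in both groups means that having more gives no detectable protection over those five days.

I'd analyse eggs per living female per day, with line as a random effect nested within group, and include block. Your replication is seven lines against six, so give the confidence interval to show how small a difference you can exclude. The likeliest explanation is that resources and physiology set the laying rate, and infection lowers it in both groups alike.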